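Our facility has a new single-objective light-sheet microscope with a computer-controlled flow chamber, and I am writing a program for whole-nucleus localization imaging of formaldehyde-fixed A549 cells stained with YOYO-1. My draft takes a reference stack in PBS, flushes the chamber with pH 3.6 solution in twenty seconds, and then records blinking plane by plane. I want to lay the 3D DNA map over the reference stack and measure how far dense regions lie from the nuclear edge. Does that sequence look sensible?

Take out the twenty-second flush. Whether a pump or a pipette delivers it, sudden acid can reduce a fixed nucleus's volume by around 40% within ten minutes, even at very low salt. Your map would describe a smaller object than your reference, possibly one still contracting between planes. You would also have more background, quicker bleaching and fewer events. Let the acid form inside the chamber over hours.

1. Load permeabilized, RNase-treated cells stained for 45–60 minutes with about 12 nM YOYO-1 and washed. Take your reference stack.
2. Fill with just-mixed PBS containing 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, then stop the pump and seal the ports. The enzyme consumes oxygen and generates gluconic acid. A reservoir left standing will already be acidic and recreate the shock, while pyranose oxidase will not lower the pH.
3. Program a pause of three to five hours. Expect a pH under 4 at about three hours and near 3.7 at five, but track it in a matching chamber, since yours may behave differently.
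4. Start when the signal is roughly a fifth of its original value and flashes are isolated, using 1–2 kW/cm² near 490 nm.

Validate this with cells pulsed with EdU for about 12 minutes and labeled in a separate color after fixation. Compare volumes, focus counts and nearest-neighbor centroid distances in 3D confocal stacks of the same nuclei before and afterward. Around 10% of foci may go undetected, which nudges distances up without any swelling. Agreement still leaves the finest structure unverified.

If you have already run flushed samples without paired volumes, use 0.6 × V as the imaged volume, where V is the PBS volume, and state that density is the count divided by that. It is only a rough guide from one cell line. Uniform contraction would shorten lengths about 16%, but stretching the map cannot be assumed to repair it.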